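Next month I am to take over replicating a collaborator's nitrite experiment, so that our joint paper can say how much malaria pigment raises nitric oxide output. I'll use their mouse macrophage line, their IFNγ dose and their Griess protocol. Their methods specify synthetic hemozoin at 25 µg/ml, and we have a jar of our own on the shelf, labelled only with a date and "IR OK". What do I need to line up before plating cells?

I need to know what is in that jar, and in theirs. Infrared won't separate parasite-sized crystals from the aggregated nanocrystals left by fast or unstirred acid addition. Microgram for microgram, the small ones drive more nitric oxide in a mouse macrophage line, and ours may be no exception. Copying the dose might not copy the stimulus.

First I'll request some of their powder and make a benchmark. That takes 500 mg hemin in 100 ml degassed 0.1 M NaOH, gently stirred for 30 minutes. With the stirrer running, propionic acid goes in dropwise over 20 minutes, to about pH 4. The flask then sits unstirred at 70°C for 18 hours. I'll alternate water with three washes of 0.1 M sodium bicarbonate, 3 hours each, do three rounds of methanol and water, and dry under vacuum over phosphorus pentoxide.

Next I'll book the scanning electron microscope and powder diffractometer. I want evenly sized 0.8–1.0 µm crystals, and Cu Kα (031) and (131) peaks roughly 0.3° across at half height, give or take the instrument.

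Then all three powders go on one plate at 5, 25 and 50 µg/ml, with and without 100 U/ml IFNγ, for nitrite at 24 hours. If our jar and the benchmark both respond and agree, the jar is cleared for nitrite alone. If they differ run after run, I move to the benchmark. Their powder will show whether material accounts for any disagreement between our labs.

Even perfect replication wouldn't justify writing "malaria pigment". I can't assume our powders overshoot it, because acid precipitates of unchecked size can yield less nitric oxide than the real thing. I'll therefore request natural pigment now and compare at equal heme. If it matches, we write up the synthetic data. If not, we give the gap and rerun the main figure with natural pigment.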